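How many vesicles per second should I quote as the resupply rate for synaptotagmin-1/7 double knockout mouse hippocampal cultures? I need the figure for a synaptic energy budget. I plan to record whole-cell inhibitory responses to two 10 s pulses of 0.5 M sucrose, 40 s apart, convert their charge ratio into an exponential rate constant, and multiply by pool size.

Check your voltage errors before calculating any rate. In these cultures, resistance between pipette and cell roughly doubles between pulses, so circuit theory predicts an underestimated ratio, rate and energy cost. Cancel pipette capacitance, then estimate resistance before each pulse by dividing a 5 mV test step by its peak capacitive current. Each error equals response current times uncompensated resistance. If both are negligible beside the difference between holding and reversal potentials, proceed with your conversion. Otherwise, quote approximate relative recovery at 40 s and keep the uncorrected ratio out of your budget.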